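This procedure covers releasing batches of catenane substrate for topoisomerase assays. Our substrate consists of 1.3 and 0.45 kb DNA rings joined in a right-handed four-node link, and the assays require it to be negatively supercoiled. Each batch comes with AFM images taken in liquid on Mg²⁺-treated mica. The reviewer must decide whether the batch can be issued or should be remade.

These images record shapes after adsorption, which converts most plectonemic writhe into twist. Right-handed linking also induces positive writhe, which is thought to fold nicked rings into clusters. Negative supercoiling opposes that folding, so a good batch can look more open than a damaged one.

1. Image nicked and supercoiled unlinked plasmids in the same buffer, because this interpretation requires that few plectonemes survive.
2. Image a verified supercoiled batch and a nicked portion of it. The reversal is established for only one geometry, so confirm its direction with ours.
3. Count crossing regions and their branches, and record open, taut, bow-tie, clustered and unclassified fractions. Include untraceable molecules, since excluding them hides clustering.
4. Compare the batch with both references. Never reject it for openness alone, because that could discard intact substrate.
5. Issue batches that match the supercoiled reference. Hold those shifted toward the nicked reference for a gel, since shape is indirect evidence.
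6. Revalidate after changing ring sizes, handedness or cation. Ni²⁺, for example, retains more writhe.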